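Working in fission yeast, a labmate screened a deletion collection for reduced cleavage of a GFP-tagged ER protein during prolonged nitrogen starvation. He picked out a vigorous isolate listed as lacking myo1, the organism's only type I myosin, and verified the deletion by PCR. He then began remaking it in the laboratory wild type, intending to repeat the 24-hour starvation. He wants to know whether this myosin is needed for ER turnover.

He should prepare a way to remove Myo1 acutely and assay within hours, expecting the new knockout to be sick. Losing the sole type I myosin seriously impairs actin patches, so a vigorous isolate may carry a suppressor, which PCR of the deletion cannot reveal. In budding yeast, losing both type I myosins makes prolonged rapamycin treatment unusable. Similar death here would masquerade as reduced cleavage.

Whether that carries over to starved fission yeast needs checking. He should compare parent, collection and fresh strains across growth temperatures, then count dead cells early and late in starvation. Good survival of the fresh strains would let him keep his endpoint.

Otherwise, he should use an auxin-inducible degron, establish the dose for this species and confirm depletion, with vehicle and degron-free auxin controls. He should score an early event, such as ER receptor recruitment to autophagy sites, after validating its timing in wild type. Milder patch mutants can supply late degradation measurements, and Atg8 reporter cleavage will test bulk autophagy.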